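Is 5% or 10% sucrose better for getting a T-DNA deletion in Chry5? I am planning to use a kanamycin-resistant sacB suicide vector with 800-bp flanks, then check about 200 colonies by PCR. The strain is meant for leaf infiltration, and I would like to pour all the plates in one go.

Neither concentration helps without a first crossover, and suicide donors can give none that you can detect at this target. Before screening 200 colonies, run junction PCR on the kanamycin-resistant ones. Check that no-DNA cells fail to grow and that a replicating kanamycin-resistance plasmid transforms well.

With good controls and no integrants, use a replicating pVS1 donor, which can recover this deletion. Put spectinomycin resistance and GFP between 1-kb arms, and sacB and a red chromoprotein on the border-free backbone. Grow transformants without antibiotics, plate on M9 with spectinomycin and 10% sucrose, and confirm green, non-red colonies by PCR.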